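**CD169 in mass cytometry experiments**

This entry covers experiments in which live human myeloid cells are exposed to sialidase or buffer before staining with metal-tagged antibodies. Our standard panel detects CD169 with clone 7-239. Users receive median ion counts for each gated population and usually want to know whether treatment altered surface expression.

1. Prepare a second panel with 7D2 replacing 7-239. This matters most because the cell's sialic acids can restrict 7-239 binding despite its nanomolar potency, making their removal resemble upregulation. Although 7D2 also blocks ligand, it shifts little and tracks abundance better.
2. Run the panels on separate aliquots, because probes can alter each other's binding.
3. Confirm a drop in MAL-II staining to show that the enzyme worked.
4. Titrate under both conditions, because a plateau on sialylated cells does not establish complete labeling.
5. For each clone, divide the background-subtracted sialidase median by the corresponding buffer value. Use the 7D2 ratio as the approximate expression change.
6. Divide the 7-239 ratio by the 7D2 ratio to index unmasking. Values consistently above one, with 7D2 nearly steady, indicate better access to a similar receptor pool.
7. If both ratios rise substantially, use surface biotinylation and immunoblotting, because abundance may really have changed.
8. Repeat this check for each cell type, because the evidence is thin and comes from fluorescence cytometry of engineered cells.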